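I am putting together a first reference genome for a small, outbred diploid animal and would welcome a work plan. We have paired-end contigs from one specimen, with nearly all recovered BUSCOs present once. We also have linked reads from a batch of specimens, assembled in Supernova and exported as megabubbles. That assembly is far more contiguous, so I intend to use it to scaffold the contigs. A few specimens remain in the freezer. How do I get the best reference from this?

Use one of those frozen specimens for a new library. Your result is likely to resemble the most redundant input, even if that input is only the guide. Megabubbles includes both haplotypes of phased regions, and pooling probably adds more. As planned, you could gain contiguity while turning many or most complete BUSCOs into false duplicates.

1. Sequence and assemble that one animal, choose the pseudohap2 export, and carry forward only one output. Re-exporting the batch is cheap, but it has not been shown to solve the problem.

2. Estimate genome size from one animal's k-mers, since mixed reads violate the diploid model. Flow cytometry cannot stand in, because it counts repeats that never assemble.

3. Test the new guide before trusting it. Look for duplicated BUSCOs, stretches at half the normal coverage, and length above the estimate after dropping scaffolds under 250 bp. If these reveal spare alleles, run Purge Haplotigs and repeat the checks, watching completeness too.

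4. Scaffold, comparing length and BUSCO results before and after every stage. A program that neither imports nor repeats sequence should add no copies, but verify that yours behaves so. The size of the effect is poorly known across pipelines.

5. Investigate any suspect build by labeling its BUSCOs as duplicated or single-copy. Map raw reads to the nonredundant assembly and find each gene's mean depth, both including and excluding MAPQ 0 alignments. Calculate median duplicated depth divided by median single-copy depth, and run a one-sided Kolmogorov-Smirnov test. About one means false copies. About two supports true duplicates, which you should preserve.

6. If the species is XY, check sensitivity with X-linked genes. They should have half the autosomal depth in males and equal depth in females.

7. After annotation, run BUSCO on one isoform per locus, because genome-mode scores can understate the redundancy in the gene set.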